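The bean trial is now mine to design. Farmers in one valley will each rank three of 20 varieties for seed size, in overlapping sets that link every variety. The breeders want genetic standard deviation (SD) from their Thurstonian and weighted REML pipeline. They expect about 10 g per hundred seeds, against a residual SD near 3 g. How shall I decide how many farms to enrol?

No farmer sees all the varieties, but the overlapping sets take care of comparing them.

I'm more concerned that the signal is so strong for a method that keeps only order. It needs noise to flip some results, since flips are its only yardstick. Entries too far out to be flipped get huge variances and next to no weight.

Here those would be the largest and smallest beans. With too few farms, I'd lose both tails and tell the breeders that they have less variation than they do.

The ratio must drive enrolment, then. Around two and beyond, modestly replicated rankings tend to understate genetic SD in this pipeline. The known guide is about 30 farms per variety below two, and possibly more than 100 above. Mine is about 3.3, so I'll pencil in 120 each, or 800 farms. I'll test that on simulated ranks at ratios of 3.3 and 4.5, noting bias and failed fits through both stages, and raise enrolment if the SD still comes back appreciably low.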